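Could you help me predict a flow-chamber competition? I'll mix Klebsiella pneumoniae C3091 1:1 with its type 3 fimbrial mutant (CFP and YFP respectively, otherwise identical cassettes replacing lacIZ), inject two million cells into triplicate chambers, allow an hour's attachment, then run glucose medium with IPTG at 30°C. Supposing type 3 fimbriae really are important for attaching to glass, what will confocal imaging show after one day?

Your two-color method comes largely from work on Pseudomonas and E. coli biofilms. It relies on cells expressing the tags, having enough oxygen to mature them, and being thin enough to image through. Klebsiella should meet those conditions in a day-old biofilm under flow. Its capsule is no serious optical barrier, and although deep layers could become dim, that would hardly hide one strain selectively.

The labels could impose different costs, but CFP and YFP are nearly identical proteins in matching cassettes at the same locus. Mimicking a major attachment defect would require a substantial fitness difference, and any real difference is probably slight. A color swap would confirm this, but I wouldn't expect it to change the winner.

The wild type could also trap mutant cells or provide a surface for them. That may retain some yellow cells, but fimbriae stay on the cell that makes them, so rescue to anything near parity is unlikely.

After one day, you should see a predominantly cyan biofilm in all three chambers, with wild-type microcolonies covering much more glass and contributing most of the biomass. The yellow mutant should appear as scattered cells or small patches, well below its starting 50%, because most will have washed away once flow began.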